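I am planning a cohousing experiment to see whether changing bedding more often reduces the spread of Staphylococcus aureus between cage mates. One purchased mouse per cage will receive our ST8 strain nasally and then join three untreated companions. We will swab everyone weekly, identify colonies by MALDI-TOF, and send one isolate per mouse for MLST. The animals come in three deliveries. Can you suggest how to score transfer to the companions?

Score a transfer only when a companion yields your particular strain. MALDI-TOF gives you the species, and MLST reads just seven conserved genes. Commercial mice can arrive with their own ST8 S. aureus, which may prevent yours from establishing. A whole cage could therefore test positive although even the donor never took up your strain.

1. Before dosing or mixing animals, take nonlethal nasal and fecal cultures from all three deliveries and bank the isolates. Each delivery needs its own screen.
2. Leave out arrival cages containing a carrier, or run them as a separate group. Otherwise, regrouping could spread residents throughout the experiment.
3. For each delivery, set up cages with a sham-dosed donor. These can reveal carriage that the screen missed.
4. Make spa repeat sequencing your deciding test, applied to the stock, banked residents, and colonies from both donors and companions. A different type indicates another strain. A match supports transfer, but needs whole-genome comparison or a validated specific marker if a resident shares it or a baseline is missing.
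5. Replace the single isolate with several random colonies. A strain at frequency f escapes n picks with probability (1 − f)^n. Fourteen picks give about a 95% chance of finding a strain that forms 20% of the population.
6. Report how many donors carried confirmed inoculum, then the proportion of their companions that acquired it, comparing bedding schedules by cage. Burden is total CFU multiplied by the matching share of colonies.
7. Verify that sham cages remain negative and that your typing really separates residents from stock. Foreign types concentrated in one delivery point to carriage before arrival.

I cannot tell you how common ST8 residents are, because the observations come from a single facility. These steps are reasoned precautions, and your own screens will show the local risk.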